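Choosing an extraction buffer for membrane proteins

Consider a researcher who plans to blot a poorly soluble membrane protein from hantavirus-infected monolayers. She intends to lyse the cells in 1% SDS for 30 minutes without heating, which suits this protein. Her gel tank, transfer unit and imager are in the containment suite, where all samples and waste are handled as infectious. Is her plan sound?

She should use SDS as planned. Unheated 1% SDS can leave hantavirus-infected cells infectious, which matters when lysis is relied on to make a sample safe for removal. In that case, one starts with 0.5% NP-40 substitute for 30 minutes and validates the exact protocol on infected cells before seeking approval for release.

Here, every step through imaging takes place in containment with precautions for live virus, so nothing depends on the detergent killing it. Extraction quality should decide the buffer, and SDS is the right choice.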